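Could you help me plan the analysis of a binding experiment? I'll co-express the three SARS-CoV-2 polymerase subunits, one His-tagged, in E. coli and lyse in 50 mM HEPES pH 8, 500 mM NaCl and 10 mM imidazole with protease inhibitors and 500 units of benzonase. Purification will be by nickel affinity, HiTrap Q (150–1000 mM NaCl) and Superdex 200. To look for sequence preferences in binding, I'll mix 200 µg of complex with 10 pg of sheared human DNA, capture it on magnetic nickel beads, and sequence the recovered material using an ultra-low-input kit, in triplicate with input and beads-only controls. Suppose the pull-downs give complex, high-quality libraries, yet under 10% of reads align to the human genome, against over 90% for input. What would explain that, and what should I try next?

Your 200 µg of complex is roughly a nanomole, and outweighs the human DNA twenty million times. Just 100 pg of foreign DNA, or 0.5 parts per million of the protein mass, would exceed your input tenfold. Even a clean-looking preparation with 0.01% DNA would bring 20 ng.

Such carryover is likely. The polymerase binds nucleic acids, benzonase is strongly inhibited at 500 mM NaCl, and your buffer has no added magnesium. The columns will remove much of the host DNA, but hardly to below parts per million. Kit contamination or adapter dimers could also reduce alignment, but the good input and complex libraries argue against them. Beads-only controls cannot reveal DNA arriving with the protein.

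The likeliest explanation is therefore co-purified E. coli DNA. Align the unmapped reads to the host and expression plasmids, and sequence a protein-only control. Repurify with benzonase at about 150 mM NaCl or less and 2 mM MgCl2, followed by a high-salt wash and a heparin step, then measure residual DNA. Also raise the input to roughly 100 ng to 1 µg and titrate the protein down to a microgram or less. At present, fragments have no need to compete for protein, which could hide preferences even in a clean preparation.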